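Try EDTA when a C1r sandwich ELISA gives no signal in serum

Binders that recognize a purified protein tightly can still miss it in serum. This happens with a pair of nanobodies against human complement C1r. Each binds the purified C1r/C1s complex with low-nanomolar apparent affinity, even in calcium, yet their sandwich ELISA detects C1r in serum only when EDTA is added. Trusting the binding data and loading untreated serum gives a false negative, and could lead you to discard a working pair.

Be alert to this whenever you move a sandwich assay from purified protein to serum and the target belongs to a calcium-dependent complex. Good binding by each reagent alone, even to part of that complex, does not establish that the pair will work in the sample.

The likely explanation is that the calcium-dependent C1 complex, made of C1q, C1r and C1s, hides C1r from the pair until EDTA takes it apart. Alternatively, EDTA could remove some other serum interference that depends on calcium or magnesium.

A workable protocol is to assay serum at 1:100 in ordinary PBS-based diluent, with 5 mM EDTA added. EDTA plasma at 1:100 also works and gives a comparable signal. Include C1r-depleted serum, treated like the samples, as a negative control; the assay detects no C1r in it. This protocol gives detection, so validate recovery and agreement between dilutions before reporting total C1r concentrations.

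The requirement is known for this one pair in serum. Other C1r binders, and other targets in calcium-dependent complexes, may or may not share it, so check before trusting a low reading. If you are measuring intact C1 or its activity, leave EDTA out of the assay, because the complex needs calcium.

To check your assay, run serum, target-depleted serum and a non-saturating amount of purified target in duplicate on one plate, each with and without 5 mM EDTA in the diluent. Adopt EDTA if it raises the serum signal while depleted serum stays near blank and purified target is still detected. Otherwise, omit it and look elsewhere for the cause of any poor signal.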